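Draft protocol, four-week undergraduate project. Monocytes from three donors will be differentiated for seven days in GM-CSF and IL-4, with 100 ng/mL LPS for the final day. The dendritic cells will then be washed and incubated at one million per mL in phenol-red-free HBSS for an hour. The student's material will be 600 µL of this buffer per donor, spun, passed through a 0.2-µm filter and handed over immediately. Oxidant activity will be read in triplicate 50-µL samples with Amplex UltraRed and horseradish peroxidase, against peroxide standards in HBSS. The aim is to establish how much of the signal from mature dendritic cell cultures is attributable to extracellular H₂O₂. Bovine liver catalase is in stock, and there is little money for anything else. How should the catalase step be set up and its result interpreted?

Catalase has to remove the peroxide before horseradish peroxidase can use it. Added together, the enzymes would compete, and any fluorescent product formed would remain. Pretreatment avoids that. By the usual unit definition, 100 U/mL gives peroxide a half-life of roughly four seconds, and this holds at micromolar concentrations because removal is first order. Even a stock that had lost 90% of its activity would get through more than twenty half-lives in fifteen minutes.

That estimate ignores fresh production, which would matter if cells were present during the reading. Your samples are spun and filtered, however, and HBSS offers little substrate for any released oxidases. Superoxide will have decayed during handling, with any peroxide it formed legitimately counted. Could catalase lower the signal simply as added protein? At a typical 2,000 to 5,000 U/mg, you are adding only 20 to 50 µg/mL, so appreciable quenching is unlikely, and I see no reason to buy inhibitors or other scavengers. Volume is also sufficient, since treated and untreated triplicates use 300 of your 600 µL.

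On receipt, take two 190-µL portions per donor. Add 10 µL of 2,000 U/mL catalase in HBSS to one and 10 µL of HBSS to the other, leave both for fifteen minutes at room temperature, then plate the triplicates and add the detection mix. Treat the blanks and standards in the same paired way, which matches the dilution and confirms that your catalase works.

After subtracting the matching blanks, report the signal lost with catalase as H₂O₂, both as a concentration and as a percentage of the untreated signal for each donor. Any remainder is catalase-resistant signal of unidentified origin. Provided the untreated samples read clearly above blank, I am confident that this simple comparison measures the extracellular H₂O₂ remaining in the buffer.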